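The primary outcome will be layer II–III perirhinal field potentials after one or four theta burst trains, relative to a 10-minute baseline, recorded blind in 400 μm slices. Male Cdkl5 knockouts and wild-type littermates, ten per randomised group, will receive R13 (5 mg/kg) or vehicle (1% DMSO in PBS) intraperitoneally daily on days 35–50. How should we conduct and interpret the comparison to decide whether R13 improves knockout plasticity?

R13 will be judged to improve knockout plasticity if treated knockouts show greater lasting potentiation than vehicle-treated knockouts under the same stimulation protocol, with a confidence interval for the difference that excludes zero. Responses will be expressed as a percentage of baseline and averaged over a prespecified window, such as 50–60 minutes after induction. Slices will be averaged within each mouse for each protocol, giving ten independent values per group. One-train and four-train results will each be analysed by genotype, treatment and their interaction, with the two planned knockout comparisons corrected for multiplicity.

Vehicle-treated wild types will define normal potentiation and the size of the knockout deficit. Movement of treated knockouts towards that level will be reported as partial or near-complete restoration, according to the remaining gap and its interval. An interaction showing a larger gain in knockouts will support a preferential benefit, while similar gains in both genotypes will indicate a general enhancement that also benefits knockouts. One train probes how readily potentiation is induced, and four trains probe how much a strong stimulus can sustain, so improvement after only one train would suggest a lower induction threshold.

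The vehicle comparison is sufficient to attribute a difference to R13. Sixteen days of injections could cause some stress, and DMSO can affect neurons at high concentrations, but every group receives the same handling and vehicle. Assuming a usual injection volume of 10 mL/kg, the DMSO dose is roughly 0.1 g/kg, which is low, and slices are then washed in artificial cerebrospinal fluid during recovery and recording. To distort the comparison, these mild shared exposures would have to abolish potentiation or substantially change the response to the drug, and neither is likely. With randomised littermates and blind recording, greater potentiation in treated knockouts will be read as an improvement in perirhinal plasticity caused by R13.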